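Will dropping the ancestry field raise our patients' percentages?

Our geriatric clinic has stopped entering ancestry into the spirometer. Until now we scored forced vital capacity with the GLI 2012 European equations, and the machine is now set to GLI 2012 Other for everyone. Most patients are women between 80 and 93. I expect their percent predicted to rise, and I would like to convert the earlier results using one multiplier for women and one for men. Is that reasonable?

Divide the European prediction by the Other prediction at any one age and height, once for each sex, and multiply the earlier percentages by that ratio. It is greater than one, so the percentages will rise as you expect, including in your oldest women.

The case that needs more care is a reference refitted to pooled records with one constant weight per group, when the mix of groups changes with age. Its curve can absorb that change and move outside the group predictions. This is the likely reason that GLI 2023 predicts a larger forced vital capacity than the 2012 European equation in women beyond about 78.

Your machine, however, uses GLI 2012 Other. It averages the four 2012 groups and keeps their shared age and height terms. Those terms cancel in your ratio, which leaves a constant and makes a crossover impossible.

Go ahead with your two multipliers. Record the date of the switch in the charts so that nobody reads the step upward as a clinical improvement.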